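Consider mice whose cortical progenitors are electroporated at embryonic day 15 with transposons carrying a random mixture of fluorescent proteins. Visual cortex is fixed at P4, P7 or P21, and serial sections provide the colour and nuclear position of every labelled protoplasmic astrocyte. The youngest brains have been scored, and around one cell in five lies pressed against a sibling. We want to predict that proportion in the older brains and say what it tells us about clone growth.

Let D be the fraction of cells in close pairs, or doublets, b the division rate per cell, and s the rate at which pairs separate. Each division puts two cells into a pair. Ignoring dilution by growth and division within pairs,

dD/dt ≈ 2b − sD.

While turnover is fast, D approaches 2b/s. The obvious prediction, that doublets vanish as b falls, silently assumes that s stays high. But sisters move less as the cortex matures. When b and s fall together, their ratio changes little, and when both approach zero, existing pairs simply remain.

The starting prediction is thus a flat curve, near 20% at all three ages. Scaling by proliferation would put P21 severalfold too low. Since one value of D cannot determine two rates, each term needs its own measurement.

First, establish kinship through colour combinations with a frequency below 2% and distances below 600 µm, calibrated on the spread of the rarest labels.

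Second, obtain D. Count sisters nearer in three dimensions than one mean nuclear diameter, about 6 µm, and calculate 100 × cells in doublets / labelled astrocytes scored for each mouse. P21 exposes the persistent fraction.

Third, probe s with EdU given 24 or 48 hours before fixation at both P4 and P7. Positive sisters should be farther apart after 48 hours, showing movement, and closer at P7, showing slowing.

Fourth, assess b from the EdU-positive or Ki67-positive fraction, and check Ki67 in doublets themselves. Its absence shows that they are not cycling without dating their division.

Finally, compare depths. Newly formed doublets would share the mainly upper-layer distribution of EdU-positive pairs, whereas persistent ones can occur throughout the cortex.

Only the markers should be reported as proliferation, while D describes arrangement. The flat curve is thinly supported and stalling is an inference, so let these measurements reveal any modest age differences.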